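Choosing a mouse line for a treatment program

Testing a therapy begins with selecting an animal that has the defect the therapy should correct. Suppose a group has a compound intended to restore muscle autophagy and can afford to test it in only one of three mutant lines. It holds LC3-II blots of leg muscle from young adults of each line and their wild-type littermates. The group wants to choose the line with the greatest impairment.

Ranking the existing bands could select the wrong line, since abundant LC3-II accompanies both vigorous production and poor disposal. The ranking should rest on flux, estimated as the mean normalized LC3-II after colchicine minus the mean after vehicle. Animals receive 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, and the tibialis anterior is taken at 48 hours. Each line is blotted beside its littermates and assessed by the genotype-by-colchicine interaction.

The ranking is meaningful only if normal muscle responds. Fed mice generally accumulate LC3-II, allowing genotypes to be distinguished without food withdrawal, but experience varies among laboratories. A pilot in the colony's own fed wild types therefore comes first.

A flat pilot leaves basal flux unresolved and eliminates no candidate. Nor does it warrant a higher dose, for 0.6 mg/kg can cause death. Instead, matching arms are fasted during treatment, as they are when the therapy targets induced autophagy. These require explicit approval, free water, close observation and the shortest effective fast, and frail lines may not tolerate them. A line selected this way is an established model of impaired induced flux only.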